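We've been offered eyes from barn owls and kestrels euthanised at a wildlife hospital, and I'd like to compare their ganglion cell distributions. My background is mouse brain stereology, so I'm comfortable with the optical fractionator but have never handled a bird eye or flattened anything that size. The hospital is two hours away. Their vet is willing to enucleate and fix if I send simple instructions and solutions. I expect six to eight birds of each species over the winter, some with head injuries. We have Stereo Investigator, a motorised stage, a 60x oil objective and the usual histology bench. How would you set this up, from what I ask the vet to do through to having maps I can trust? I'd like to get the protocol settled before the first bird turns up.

I'd use Nissl wholemounts and the optical fractionator, practising on chicken eyes first because vitreous removal is the hard part.

Send the vet 4% buffered paraformaldehyde and PBS with azide. Ask for a dorsal suture, prompt enucleation, removal of cornea and lens, and 24 hours in ten volumes of fixative, then cold PBS. Owl eyes are tubular and tightly seated, so the orbit needs cutting. Record side, age, injury and time to fixation, and agree avian flu precautions and permits.

Cut behind the scleral ossicles, free the retina around the pecten, and make radial cuts avoiding the foveae (central and temporal in kestrels, temporal in owls). Remove all vitreous, which blocks staining. Bleach adherent pigment in 3% peroxide in PBS, dry ganglion side up on large gelatinised slides, and stain with 0.1% cresyl violet. Photograph before and after to check shrinkage. Before counting, check that central cells are as well stained as peripheral ones. Faint patches read as falsely low density, so use the other eye if they cover a likely peak.

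Use one retina per bird, a section fraction of one and about 200 to 300 sites. Start with 50 µm frames, using smaller frames and finer grids around the foveae. Count through the whole layer, aiming for a CE below 0.1. Displaced amacrines are hard to distinguish centrally, so record total neurons too.

Exclude detached or haemorrhagic retinas and longstanding head injuries, which can cause ganglion cell loss. Orient maps by the pecten and check interpolations against raw counts.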